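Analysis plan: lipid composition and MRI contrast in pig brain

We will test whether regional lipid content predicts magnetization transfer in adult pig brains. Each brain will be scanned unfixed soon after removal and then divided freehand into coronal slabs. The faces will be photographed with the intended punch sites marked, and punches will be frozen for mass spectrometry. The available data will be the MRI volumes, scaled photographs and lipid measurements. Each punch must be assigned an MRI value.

Registration will allow each photographed face to occupy a curved surface in the MRI. Hand-cut coronal faces of fixed human brain generally do so, and in-plane warping leaves them misaligned because it cannot correct sampling depth. Performance in unfixed pig tissue is not established, so we will verify the fits on our own slabs.

Photographs will have backgrounds removed and damage masked before grayscale conversion and downsampling to the scan's resolution. A bounded, gradient-free optimizer will minimize summed Euclidean distances between eight-neighbor modality independent neighborhood descriptors.

An operator will supply the starting position and orientation. A coarse-to-fine rigid search will span 20 mm in depth and a 30° range about every axis. A 3D affine fit will follow, and then an in-plane fit at about 32 evenly placed control points.

The last and decisive stage will optimize in-plane and through-plane displacements simultaneously. Depth displacement in fixed human slabs sometimes reaches 6.5 mm. We will leave room for shifts of that size without assuming that it caps them or predicts ours.

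Following each stage, we will project the photograph's gray-white boundary onto the resampled MRI and examine each side and the midline. Jacobian maps will be reviewed for implausible stretching. Comparing the last two stages will show whether depth fitting helps in this material, with no improvement expected for faces that match a flat plane.

Persistent local mismatches will prompt two further registrations, one per hemisphere's 3D mask, merged through a smooth weighted combination. Because this remedy has only meager visual support, merged fits will be inspected afresh, especially near midline punches. If they are no better, we will check initialization and displacement bounds.

Punches will receive their MRI values from the bilateral three-dimensional fit when both sides and the midline align, and otherwise from the blended fit once it passes inspection.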